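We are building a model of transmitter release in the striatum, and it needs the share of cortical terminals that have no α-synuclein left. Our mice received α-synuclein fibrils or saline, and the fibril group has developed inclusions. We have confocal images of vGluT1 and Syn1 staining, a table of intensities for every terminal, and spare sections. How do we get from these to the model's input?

Staining reports accessible epitope, so signal is roughly proportional to protein amount × accessible fraction. Syn1 binds residues 91–99, bordering the fibril core, so aggregation may lower either factor. Real depletion should also dim a distant epitope. Therefore, stain adjacent sections with a C-terminal antibody and calculate 100 × (1 − seeded mean / control mean) for each antibody. Shared dimming supports depletion. Cutoffs can magnify modest intensity differences into severalfold differences in negative terminals, so run your model with both antibodies' fractions at several thresholds. Treat Syn1-only loss as possible, unproven masking, and do not enter those terminals as empty.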